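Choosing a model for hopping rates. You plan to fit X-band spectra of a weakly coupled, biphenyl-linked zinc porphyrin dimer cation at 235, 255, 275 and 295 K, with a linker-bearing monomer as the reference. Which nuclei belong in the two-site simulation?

Include protons. Nitrogen-only exchange can fit poorly even when halved couplings match the room-temperature spectrum, perhaps through omitting proton modulation or static proton broadening.

Record frozen-solution ¹H ENDOR of both compounds. Fit the porphyrin's spin fraction with a distributed point-dipole model, keeping DFT's pattern within fragments. Exchange the five largest isotropic proton couplings alongside four nitrogens per site. Set the residual width, for example by refitting the monomer with these couplings and negligible exchange. Fix it and fit only the rate, omitting temperatures where a similarly sized delocalized dimer broadens.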